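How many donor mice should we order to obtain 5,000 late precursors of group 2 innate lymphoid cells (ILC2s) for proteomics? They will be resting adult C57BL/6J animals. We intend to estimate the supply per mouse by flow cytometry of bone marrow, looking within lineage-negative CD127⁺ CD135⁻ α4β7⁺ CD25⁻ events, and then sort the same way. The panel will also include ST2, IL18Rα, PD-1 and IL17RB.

With N precursors per mouse, a fraction f passing the α4β7 gate and sort recovery r, you need 5,000/(N × f × r) donors. Late precursors in this marrow are α4β7-low, so f is below one and inflates your order. Its value is unsettled; measure it in a few mice as gated count divided by ungated count.

Obtain N from lineage-negative CD127⁺ CD135⁻ ST2⁻ IL18Rα⁺ PD-1⁻ IL17RB⁺ cells, because ST2 removes ILC2s that CD25 misses. Unless f proves close to one, sort without the α4β7 gate and order 5,000/(N × r) mice, rounded up.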